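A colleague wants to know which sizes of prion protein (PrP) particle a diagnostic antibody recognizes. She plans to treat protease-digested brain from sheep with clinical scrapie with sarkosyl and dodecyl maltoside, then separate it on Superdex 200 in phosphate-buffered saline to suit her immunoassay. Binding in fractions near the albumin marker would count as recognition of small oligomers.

The plan needs independent evidence that those fractions contain small particles. Some similarly treated prions from late-disease hamster and mouse brain elute late in detergent-free buffer while remaining large multimers. This has not been established for sheep, and rodent findings vary between groups, so she should test her extract. Otherwise, an antibody that binds only large aggregates could be credited with detecting oligomers.

For a quick check, she can spin 300 μL each of the load in its detergent, the late peak and buffer-matched thyroglobulin at 25,000 × g for 30 min. She should assay each top half, bottom half and pellet, measuring denatured PrP with an established antibody. If both samples have more PrP in the pellet than in the top half while thyroglobulin stays up, the oligomer label goes. Any other outcome leaves size undetermined until gradients are run.

For the map itself, I recommend separating the load and late peak on velocity gradients with 15–665 kDa markers, and reporting binding per unit of PrP in each sedimentation class.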